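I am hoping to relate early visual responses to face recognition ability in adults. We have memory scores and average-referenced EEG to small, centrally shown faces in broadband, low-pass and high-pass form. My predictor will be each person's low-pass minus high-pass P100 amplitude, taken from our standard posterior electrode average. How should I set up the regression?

Secure the predictor first. For faces like yours, the high-pass response can be negative at Oz and at both O1 and O2 when the P100 is due. Your difference score could then partly reflect an overlapping negativity, and an all-condition average might give no warning.

This does not appear in every lab, so examine each condition's grand average at those electrodes and at PO7 and PO8, plus maps around 100 ms. Take all amplitudes from PO7 and PO8, provided each condition peaks positively there. Decide before looking at memory scores.

Search one interval, nominally 60 to 140 ms, prolonging it if any condition's peak approaches the end. At each electrode, take each person's highest local maximum and make sure it comes before the N170. Investigate missing peaks for reversal instead of entering zeros. Published directions conflict for both size and timing, so keep clear high-pass peaks whether large, small, early or late.

Finally, compute your difference in each hemisphere, average the two, and regress memory scores on that value. Report the slope with its confidence interval, noting that some overlap may remain laterally.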